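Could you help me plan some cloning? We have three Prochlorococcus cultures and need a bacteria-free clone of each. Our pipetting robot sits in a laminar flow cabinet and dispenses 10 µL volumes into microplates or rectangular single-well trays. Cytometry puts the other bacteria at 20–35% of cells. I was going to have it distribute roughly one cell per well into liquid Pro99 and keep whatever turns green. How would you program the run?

Have the robot spot onto membranes lying over live helper bacteria. Lone Prochlorococcus often fail without heterotrophs, so liquid wells yield few clones, while ordinary soft agar probably lets contaminants swim to colonies. A membrane passes chemical support while keeping the helpers apart.

1. Passage during exponential growth, aiming for under 10% heterotrophs. Recount using SYBR Green and pigment fluorescence.
2. Grow Alteromonas to mid-exponential phase in marine broth.
3. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour the trays and cool for at least ten minutes.
4. Prepare 500, 250 and 125 cyanobacteria/mL, giving 5, 2.5 and 1.25 cells per 10 µL.
5. Immediately before dispensing, lay down 47 mm, 0.2 µm polyethersulfone filters. Program twelve spots per filter, keeping the tips clear of the membrane.
6. **Dry every spot completely, allowing 30–60 minutes.** Wet spots let contaminants swim and multiply, so disable automatic lidding.
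7. Seal and incubate upright at the usual light and temperature, avoiding heat from below, which causes condensation. Include separate undiluted spots and pour plates. Expect dense growth within two weeks and single colonies in four to six.
8. Compare colony counts with input. At the lowest dose, about 1.25 colonies per spot and 29% empty spots support single-cell origin. Much lower recovery leaves it uncertain.
9. Pick many separate colonies from the most dilute spots into 200 µL of medium each. Transfer 20 µL into 180 µL of marine broth, rejecting clones that cloud it within three days. Check the rest for SYBR-stained cells lacking chlorophyll, repeat after scale-up, and replate contaminated clones.

Some strains may fail. If only dense spots or pour plates grow, change helpers. If pour plates also fail, try liquid dilution with helpers that you remove later.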